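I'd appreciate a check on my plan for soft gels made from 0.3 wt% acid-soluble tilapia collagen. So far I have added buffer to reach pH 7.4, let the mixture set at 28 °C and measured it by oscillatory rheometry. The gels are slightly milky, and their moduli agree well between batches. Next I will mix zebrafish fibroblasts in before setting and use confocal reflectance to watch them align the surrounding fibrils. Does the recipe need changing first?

Keep your neutralized recipe. Neutralization is a problem when the aim is a clear, cell-free casting whose stiffness comes from chemical crosslinks. For that purpose, you would leave the collagen acidic and vary EDC with NHS at one tenth of its concentration. Your cells go inside the gel, however, and fibrils are what you intend to image. The direct chemical route would suppress those fibrils and expose the cells to acid and reactive crosslinker. Some milkiness is normal in the network you need.

Chill the collagen, add concentrated medium or buffer to reach physiological salt, and confirm the pH before adding cells. Allow for the cell suspension's volume so that the final collagen concentration stays the same. Mix gently, dispense into glass-bottomed dishes, let the gels set at 28 °C, and cover them with medium.

Cast cell-free gels alongside for rheometry and baseline fibril orientation. Check viability, then compare alignment around the cells with that baseline, keeping the imaging depth and settings constant.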